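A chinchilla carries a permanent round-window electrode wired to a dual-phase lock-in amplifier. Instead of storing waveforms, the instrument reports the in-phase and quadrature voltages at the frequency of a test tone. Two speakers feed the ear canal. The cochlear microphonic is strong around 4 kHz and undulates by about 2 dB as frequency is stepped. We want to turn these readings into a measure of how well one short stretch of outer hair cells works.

The electrode sums currents from all places x, so the complex reading is V = Σ a(x)exp(iφ(x)). A second, suppressing tone removes a fraction s(x) of each contribution, mainly near its own characteristic place. Subtracting readings at the test (probe) frequency leaves

R = V(alone) − V(suppressed) = Σ s(x)a(x)exp(iφ(x)).

A suppressor beside the probe selects the traveling-wave peak, where φ rotates quickly and the terms mostly cancel. At 4 kHz, expect |R/V| near 0.125, or 18 dB down. That already explains the undulation, since 20 log₁₀(1.125/0.875) ≈ 2 dB.

A suppressor at 2.1 times the probe selects a more basal stretch where φ barely changes. The terms add, leaving R only about 8 dB down, but s(x) now marks the suppressor's place.

To examine the 4-kHz place, therefore, suppress at 4 kHz and 55 dB SPL, lock to a 1.9-kHz probe at 30 dB SPL, and subtract each channel separately. Subtraction doubles independent noise power, so a residual D dB down needs 2 × 10^(D/10) times the averaging per condition to match V's signal-to-noise ratio: about 13 rather than 125.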